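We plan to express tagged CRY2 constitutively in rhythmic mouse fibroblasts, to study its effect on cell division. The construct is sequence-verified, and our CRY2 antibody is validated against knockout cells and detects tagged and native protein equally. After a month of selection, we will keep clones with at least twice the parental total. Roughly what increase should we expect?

Antibody quality is the usual worry, but your validation covers that. I would question the fixed pass mark, because when a subset of real positives lacks the required property, that whole subset disappears. In clone tracking by sequencing, a strict demand for matches to the reference genome can erase even the dominant clone, possibly because its DNA differs locally.

Your twofold rule could likewise remove active clones and make the construct look poor. On limited evidence, stable CRY1 expression can leave total protein below parental despite tenfold more mRNA and repressed targets, probably by suppressing its own gene and its stabilising PER partners. CRY2 works in the same loop, so I suspect it too, but cannot predict its level.

Don't require any increase, even provisionally. Keep all clones showing full-length tagged protein, including faint ones. Measure Dbp mRNA in each against empty-vector cells, sampling across a daily cycle, and choose by reproducible repression. Record total CRY2 alongside: repression without extra protein would show that the concern applies to your cells.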